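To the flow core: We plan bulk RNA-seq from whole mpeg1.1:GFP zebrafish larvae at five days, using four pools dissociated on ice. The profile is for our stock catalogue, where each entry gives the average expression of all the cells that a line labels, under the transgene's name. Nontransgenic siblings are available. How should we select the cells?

Thanks for the details. When one marker decides what enters a tube, we ask whether unwanted cells carry it, since their RNA would be attributed to the wanted ones. Beads used to isolate young mouse astrocytes, for example, also collect cells of the myelin-forming lineage, probably through a shared antigen. Your line would have that problem in a macrophage study, because metaphocytes, dendritic-like cells, NK-like cells and neutrophils also express mpeg1.1 and pass GFP and autofluorescence gates.

The error, however, requires labelled cells that fall outside the population being described. Your entry describes everything labelled, so they all belong, and the ordinary sort is right.

Bring the nontransgenic siblings to set the threshold. We will gate live, non-autofluorescent singlets and collect every GFP-positive cell, and you can list the libraries as mpeg1.1:GFP-positive cells, as planned.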